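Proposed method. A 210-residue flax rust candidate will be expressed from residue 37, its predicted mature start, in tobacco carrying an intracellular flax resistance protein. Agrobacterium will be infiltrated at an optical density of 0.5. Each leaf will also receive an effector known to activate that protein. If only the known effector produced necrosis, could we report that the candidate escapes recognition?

Review. The obvious worry, that the receptor might not function in tobacco, would be answered by the known effector's response.

Less secure is the assumption that a removal leaves everything else working. Functions lean on common supports, so losses spread. Deleting a Legionella export adaptor also destabilises a core secretion protein in stationary phase, making unrelated cargo seem to need the adaptor.

Likewise, removing 36 residues to keep this candidate inside the cell may sacrifice its stability or a receptor contact. The reported escape could be your own creation.

So long a predicted deletion can abolish a response that is strong with four residues restored, or with nothing removed. Since other effectors fail untrimmed, neither form suffices alone.

1. Recover the coding sequence from native start to stop.
2. In one vector, build full length and deletions of 20, 25, 31 and 36 residues, each with a start codon.
3. Infiltrate tobacco with and without the resistance gene.
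4. If all are negative, retest in resistant and susceptible flax before reporting.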